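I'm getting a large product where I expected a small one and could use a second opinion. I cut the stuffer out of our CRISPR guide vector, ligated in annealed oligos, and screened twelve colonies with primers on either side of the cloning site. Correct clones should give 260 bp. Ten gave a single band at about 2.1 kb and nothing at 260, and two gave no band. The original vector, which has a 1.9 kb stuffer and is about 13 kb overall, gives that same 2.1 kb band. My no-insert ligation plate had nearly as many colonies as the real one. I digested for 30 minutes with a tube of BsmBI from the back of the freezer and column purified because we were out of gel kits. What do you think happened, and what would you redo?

Your ten clones are almost certainly parental vector, since 2.1 kb is what the retained stuffer gives. The two blanks are probably failed PCRs.

- Incomplete digestion is likeliest, given the old enzyme and short incubation. Uncut plasmid transforms very efficiently, and singly cut plasmid readily recloses.
- Stuffer religation probably contributed, because a column retains the 1.9 kb fragment along with the backbone.

Run leftover digest beside uncut vector. Complete cutting gives only bands of about 11 and 1.9 kb. Colonies from a no-ligase transformation would also point to uncut plasmid.

I would redo it from the digest:

- Cut 2 to 3 µg with fresh enzyme for two hours. Use 55°C for BsmBI or 37°C for Esp3I, adding DTT if the supplier requires it.
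- Gel purify the 11 kb band, even if you have to borrow a kit.
- Check the oligo overhangs, then ligate 50 ng of backbone with 1 µl of a 1:200 dilution of 10 µM duplex. If you dephosphorylate the vector, phosphorylate the oligos.
- Use Stbl3 or similar if the vector is lentiviral. Once the no-insert plate is nearly empty, screen four to six colonies and sequence two.

Without a gel kit, use Golden Gate assembly with fresh Esp3I and T4 ligase, ending with a digestion step. Correct clones lose the sites, while parental vector gets recut.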